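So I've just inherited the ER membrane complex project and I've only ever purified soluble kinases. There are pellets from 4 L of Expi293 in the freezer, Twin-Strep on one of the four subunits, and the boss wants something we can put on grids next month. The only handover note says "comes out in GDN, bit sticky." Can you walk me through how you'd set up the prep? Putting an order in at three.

I'd do a GDN extraction, Strep capture and gel filtration, starting with 1 L of pellet. Order 5 g GDN, 5 mL Strep-Tactin XT 4Flow, biotin, BioLock, Benzonase, protease inhibitors, 100 kDa concentrators and Quantifoil R1.2/1.3 grids, and find a Superose 6 Increase.

Keep everything cold, with detergent in every buffer from extraction onward.

1. Dounce the pellet into five volumes of 50 mM HEPES pH 7.5, 200 mM NaCl and 2 mM magnesium chloride, with inhibitors, Benzonase and BioLock.
2. Add GDN to 1%, rotate for two hours and spin at 100,000 g for 45 minutes.
3. Bind to 1 mL resin, wash with 20 mL buffer containing 0.02% GDN and elute slowly with 50 mM biotin added (recheck the pH).
4. Run gel filtration in 0.01% GDN.
5. Check fractions by negative stain and SDS-PAGE, without boiling, which aggregates membrane proteins.
6. Concentrate to 3 to 5 mg/mL in short spins and freeze grids that day.

"Sticky" may mean losses on resin or concentrators, so save samples throughout. If it aggregates, try 300 mM NaCl, then extraction in 1% LMNG with 0.1% CHS. If complexes pair up, 200 mM arginine from extraction through elution may weaken nonspecific contacts (recheck the pH, and compare with and without on blue-native PAGE). If yield is low, graphene oxide grids need only about 0.1 mg/mL.

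Ask which four subunits were expressed, since human EMC has nine and extra bands may be endogenous partners.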